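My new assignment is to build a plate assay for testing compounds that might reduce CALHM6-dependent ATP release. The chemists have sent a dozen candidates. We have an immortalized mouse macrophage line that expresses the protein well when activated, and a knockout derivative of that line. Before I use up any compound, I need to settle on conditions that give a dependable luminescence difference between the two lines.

A quick EDTA pulse would be convenient for screening, but it would probably leave me nothing to inhibit. Unlike CALHM1, CALHM6 does not detectably release ATP on brief calcium withdrawal, most likely because it has yet to reach the surface.

I will therefore build the assay around three uninterrupted hours at 37°C in regular calcium-containing medium. Each well of a 96-well plate will hold roughly 50,000 resting cells. At time zero, I will add poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM, which preserves ATP as it accumulates. Unstimulated partners will receive just ARL 67156. My assay window is the parental line's stimulated-minus-unstimulated ATP, less the same quantity for the knockout, measured by luciferase against nanomolar standards in matching medium.

This recipe has little validation, so I must first confirm the window and timing in our line. I will also check LDH and spiked ATP recovery with each candidate. Any hit could be affecting induction or trafficking, so I cannot call it a pore blocker from this assay.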